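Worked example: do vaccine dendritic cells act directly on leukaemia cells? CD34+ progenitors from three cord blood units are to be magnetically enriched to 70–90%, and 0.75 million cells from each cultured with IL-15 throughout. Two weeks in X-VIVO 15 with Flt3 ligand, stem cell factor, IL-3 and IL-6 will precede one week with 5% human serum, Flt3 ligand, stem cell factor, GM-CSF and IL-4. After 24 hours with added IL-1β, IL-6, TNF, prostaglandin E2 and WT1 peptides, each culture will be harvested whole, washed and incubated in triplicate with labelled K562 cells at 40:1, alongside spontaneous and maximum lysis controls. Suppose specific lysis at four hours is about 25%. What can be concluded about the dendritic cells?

A lysis assay reports killing by any cell in the effector preparation. K562 cells have very little HLA class I and are especially sensitive to natural killer (NK) cells. IL-15, together with Flt3 ligand and stem cell factor, drives CD34+ progenitors towards the NK lineage, and it can also expand mature NK cells carried over in the 10–30% of starting cells that are CD34-negative. After three weeks, a culture harvested whole is likely to contain activated NK cells.

Only a few would be needed. At 40:1, an NK content of 5% supplies two NK cells per target, which could readily give 25% lysis in four hours. Washing does not remove them, and the spontaneous and maximum controls only set the scale.

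The cultures therefore contain cytotoxic cells, but the killing cannot be assigned to the dendritic cells. Stain for CD56 and CD3, then compare whole cultures with NK-depleted cultures, sorted dendritic cells and the sorted NK fraction. Lysis will most likely follow the NK cells.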